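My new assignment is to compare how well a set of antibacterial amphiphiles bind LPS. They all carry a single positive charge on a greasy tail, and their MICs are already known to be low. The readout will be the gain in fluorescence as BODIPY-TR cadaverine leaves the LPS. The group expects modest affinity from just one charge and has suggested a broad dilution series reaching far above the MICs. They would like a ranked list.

Chasing a plateau could scramble this list. One charge can give substantial displacement well under the MIC, and from roughly double the MIC the signal may sink, probably because liberated probe self-quenches in amphiphile–LPS micelles. Clear wells, normal LPS-free blanks and doses below the critical micelle concentration would not rule that out.

So my starting doses are an eighth, a quarter, a half and the whole of each MIC. Since this guide comes from limited evidence, I should locate the peak myself by titrating a representative compound to four times its MIC with LPS. Then I will hold LPS, probe, buffer and timing fixed, lowering the series for an early peak or doubling upward for a weak, rising signal.

I will subtract the LPS-plus-probe baseline from each reading and express the remainder as a percentage of the increase given by 60 µg/mL colistin. Any fall beyond replicate scatter stays in the report as suspected quenching but out of the fits. The maximum does not establish saturation, so my ranking will compare ascending portions at matched molar concentrations.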